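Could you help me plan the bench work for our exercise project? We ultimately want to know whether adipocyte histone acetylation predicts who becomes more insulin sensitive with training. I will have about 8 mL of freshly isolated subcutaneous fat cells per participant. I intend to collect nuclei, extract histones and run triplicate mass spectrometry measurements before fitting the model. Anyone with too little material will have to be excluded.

Your model depends on keeping participants, so drop the nuclear step. Its recovery varies between samples, and acidifying whole adipocytes can double or triple your protein while still giving mostly histone.

Homogenize drained cells immediately in 0.33 M sulfuric acid, starting with equal volumes. Lift off the oil after spinning at 250 × g for 10 minutes. Rotate pellet and liquid together for 2 hours, then centrifuge at 100,000 × g for an hour, both at 4°C. Precipitate the supernatant with 25% trichloroacetic acid. Evidence is limited, so first verify H3 recovery on spare cells.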